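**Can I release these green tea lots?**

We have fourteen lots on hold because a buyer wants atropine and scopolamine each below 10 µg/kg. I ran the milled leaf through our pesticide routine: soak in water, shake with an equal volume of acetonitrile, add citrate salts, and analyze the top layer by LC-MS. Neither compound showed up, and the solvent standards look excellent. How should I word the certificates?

**Best answer:** Most people would write "not detected" and quote a limit from the solvent standards, but those standards never went through your soak. Added water can markedly shrink these peaks, probably because both alkaloids are charged at citrate pH and stay in the layer you discard.

Re-extract before signing. Add isotope-labeled standards to 2.5 g of dry leaf, then shake for 30 minutes in 20 mL of acetonitrile with no water. Add about 1.6 g of citrate QuEChERS salts, vortex, centrifuge, clean up and concentrate.

Also spike blank tea at 10 µg/kg and extract it both ways with equal acetonitrile volumes. Compare raw areas, since internal standard correction can conceal heavy losses. Keep the soak only if those areas support it, and confirm that you can quantify below the buyer's limit.

Support for dry extraction is thin and rests on spiked tea. Weed fragments may release alkaloids less readily, so check a naturally contaminated sample against acidified aqueous methanol extraction. Then certify from the new results.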